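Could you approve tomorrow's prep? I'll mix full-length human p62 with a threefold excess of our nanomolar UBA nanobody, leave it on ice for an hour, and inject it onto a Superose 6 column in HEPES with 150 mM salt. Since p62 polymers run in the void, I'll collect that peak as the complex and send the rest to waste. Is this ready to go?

Your collection window assumes that a polymer stays the same size once something binds it. A self-assembling protein can come apart even when a partner attaches far from the surfaces that join its subunits, and the loss in size can dwarf the mass added. Here the joining is done by PB1 and the binding happens at UBA. If the polymers break up, your complex will go to waste, and the empty void will look like a failed prep.

A UBA nanobody can do just this, moving p62 back to roughly the position of a PB1 mutant although PB1 is intact. This is known for only one nanobody, and the mechanism isn't understood, so yours needs testing.

First run wild-type p62, the K7A/D69A mutant and the nanobody separately. Then run your mixture, collecting everything from the void through the free-nanobody peak. Check on gels that any p62 missing from the void reappears later at full length, looking especially at the mutant's position and slightly before it. Pool only after you have seen which fractions hold both proteins.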